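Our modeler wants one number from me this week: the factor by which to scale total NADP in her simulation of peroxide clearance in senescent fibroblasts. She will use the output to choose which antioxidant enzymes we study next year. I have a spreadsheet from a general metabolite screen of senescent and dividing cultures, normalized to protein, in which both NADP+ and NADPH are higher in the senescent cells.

It is tempting to divide one group mean by the other, but all her predictions would inherit that ratio, and it might lie on the wrong side of one. Nothing here shows that the screen preserved these fragile molecules. Senescence could change glutathione, for instance, and so change what survives in the tube. Protein normalization wouldn't correct that.

I can search the spreadsheet now for precursors and NADP-dependent products that argue against an increase. The number itself has to come from new cells.

I need about five cultures of each state, with companion wells for protein. The medium comes off and ice-cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid goes on at once. At three minutes I neutralize, using 9 µL of 15% ammonium bicarbonate for every 100 µL. Cold centrifugation and targeted LC-MS follow within hours, with each form freshly calibrated. I also want individually spiked wells from both states, to rule out uneven recovery or conversion.

Then she gets the senescent-to-dividing ratio of (moles NADP+ + moles NADPH) / protein, with its confidence interval. Meanwhile, I'll ask her to simulate both directions.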